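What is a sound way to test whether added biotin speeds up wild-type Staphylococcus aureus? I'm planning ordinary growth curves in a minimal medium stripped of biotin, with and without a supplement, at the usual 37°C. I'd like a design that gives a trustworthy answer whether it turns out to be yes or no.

Run the comparison at 30°C before accepting a no. With strain JE2 in biotin-depleted Tris minimal succinate, cells given 4 nM biotin double in about two thirds of the unsupplemented time at 30°C. At 37°C they show no detectable edge, so your current design could overlook a real response.

Reports differ from one laboratory to another, so verify this in your strain and medium. Prepare a single washed, dilute inoculum and set up 0 and 4 nM biotin in triplicate at each temperature. Compare doubling times, and use 30°C from then on if the gap appears only there.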